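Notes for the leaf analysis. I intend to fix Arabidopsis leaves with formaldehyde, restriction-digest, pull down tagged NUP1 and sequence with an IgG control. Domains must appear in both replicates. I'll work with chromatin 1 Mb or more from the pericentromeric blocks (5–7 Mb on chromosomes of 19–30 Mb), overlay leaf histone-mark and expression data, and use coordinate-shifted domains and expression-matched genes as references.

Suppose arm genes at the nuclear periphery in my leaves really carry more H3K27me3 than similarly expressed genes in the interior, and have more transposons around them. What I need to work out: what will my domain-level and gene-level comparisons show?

Let's follow a stretch of arm chromatin lying near NUP1. The leaf is cut, formaldehyde enters over minutes, and the stretch becomes crosslinked to its neighbours. Could handling change its state first? Wound genes respond that quickly, but broad repositioning and H3K27me3 turnover are much slower, and neighbouring transposons stay put. With prompt fixation, we carry the original contacts through digestion and pull-down.

Next we ask whether our stretch is peripheral merely because it lies near a chromocentre. The 1 Mb margin is arbitrary, but we add it to blocks already 5–7 Mb wide, by which point transposon density has largely fallen to arm levels. To drive the result, our domains would have to crowd against that boundary, which a plot against distance would reveal. Pericentromeric heterochromatin also chiefly carries H3K9me2, so spillover would hardly create H3K27me3 enrichment.

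We should therefore recover the real pattern. NUP1 domains will show more H3K27me3 and transposon coverage than shifted domains kept within the same arm regions, and probably lower expression. Their genes will show more H3K27me3 and more nearby transposons than expression-matched genes outside them. Mixed leaf cell types will soften the contrasts, and expression matching may narrow them, but their direction should hold.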